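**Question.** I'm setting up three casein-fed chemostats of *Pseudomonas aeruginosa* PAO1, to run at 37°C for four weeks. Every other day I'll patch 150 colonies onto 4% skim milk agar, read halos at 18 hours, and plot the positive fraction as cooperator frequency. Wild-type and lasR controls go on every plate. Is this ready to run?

**Best answer.** You're measuring one link in a chain and naming the graph after the entire chain. That tends to flatter the result, because an early link can hold while a later one breaks. People building artificial respiring vesicles know this: adding a detergent-purified enzyme can give good electron flow but poor ATP synthesis, probably because protons leak.

Your early link is LasB, which clears milk. The later one is the secreted aminopeptidase PaAP, also needed for growth on casein. Cells withholding only that would keep your curve misleadingly high.

In daily batch passage, rpoS mutants do just this, making normal halos while cheating their way to as much as 25%. Whether your chemostats favour them needs checking, so add an rpoS control and a second plate for every colony: ammonium-free M9 with 0.5% sodium pyruvate and 0.5% N-acetyl-L-glutamate as sole nitrogen source. Halo formers showing little or no growth at 24 hours are provisional cheaters. Test some of those and some apparent cooperators on casein. Real cheaters do badly alone, but increase from 1% among cooperators.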